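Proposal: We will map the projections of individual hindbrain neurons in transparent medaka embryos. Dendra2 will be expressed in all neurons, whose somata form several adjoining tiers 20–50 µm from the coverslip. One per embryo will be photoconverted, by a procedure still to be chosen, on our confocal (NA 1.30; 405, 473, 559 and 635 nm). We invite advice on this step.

Review: The target shares its light path with other labelled objects. In that arrangement, a process requiring just one beam is liable to affect them too, since illumination doesn't stop at the focal plane. The default 405 nm line would likely mark several tiers, making separate axons look like one neuron's projections.

I recommend primed conversion, for which no beam-separating optics need be budgeted. The authors should apply 473 nm (2–4 µW at the sample) and 635 nm (1–2 mW) simultaneously, scanning a 4–5 µm circle within the soma at about 2 µs per pixel. This restricts conversion to about 4–8 µm axially in gels, probably because it depends on both beams. Performance in medaka needs confirming, so the proposal should include pilot z-stacks and require a single red soma in side view before any tracing.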